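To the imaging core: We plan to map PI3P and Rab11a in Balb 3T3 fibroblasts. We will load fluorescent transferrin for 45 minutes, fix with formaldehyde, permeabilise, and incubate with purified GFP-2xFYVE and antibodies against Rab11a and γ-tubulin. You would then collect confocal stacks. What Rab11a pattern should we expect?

Every coverslip gets a reagent that binds a working part of the system you are describing. Such reagents can change what they report, but only while the process is still running. When living fibroblasts express 2xFYVE, it sequesters PI3P much as though Vps34 were inhibited. The central Rab11a compartment disperses, even in dimmer cells, although transferrin leaves at its normal rate.

Your probe, however, arrives after the formaldehyde. Traffic will already have stopped, and occupying PI3P cannot move a fixed compartment.

Expect the ordinary pattern, with about half of the Rab11a beside the nucleus, clustered near the γ-tubulin spot and holding some of the transferrin. In roughly a fifth of cells the cluster will lie beneath the nucleus, where the stacks will capture it. Stain as planned and bring us the slides.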